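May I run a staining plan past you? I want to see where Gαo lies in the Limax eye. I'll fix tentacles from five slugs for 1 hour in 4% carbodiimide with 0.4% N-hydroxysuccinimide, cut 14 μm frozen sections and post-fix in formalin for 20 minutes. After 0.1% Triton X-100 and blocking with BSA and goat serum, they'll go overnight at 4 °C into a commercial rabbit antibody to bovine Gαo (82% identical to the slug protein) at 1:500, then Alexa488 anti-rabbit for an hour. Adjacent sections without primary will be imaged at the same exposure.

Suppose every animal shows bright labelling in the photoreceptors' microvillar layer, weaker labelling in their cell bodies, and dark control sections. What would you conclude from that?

An antibody made against a cow protein relies on its epitopes being present in the slug, so I start there. At 82% identity, many surface stretches should be shared, and a rabbit polyclonal needs only some of them. Outright failure to recognise slug Gαo seems unlikely. Carbodiimide modifies carboxyl groups and could mask some epitopes, but that would mainly weaken staining, and yours is bright.

Next I wonder whether an eye behaves like the neural tissue such antibodies are usually used on. It contains pigment and very densely packed membrane, which could fluoresce or trap reagents. The dark adjacent sections exclude autofluorescence and secondary antibody binding as explanations. They don't test the primary, but general stickiness would probably also light up the lens and connective tissue, which you can inspect in the same sections. Strong microvillar and weaker cell-body labelling is what I would expect of a membrane-associated G protein made in the soma, although some of that contrast simply reflects more membrane per volume.

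The remaining risk is a related protein, since molluscan microvilli are rich in Gαq. It shares only roughly half its sequence with Gαo, so it should be a much poorer target than slug Gαo. Its abundance means I can't exclude a contribution, but to account for the whole pattern the antibody would need substantial reactivity across G protein families. I consider that the less likely explanation.

I would conclude that Gαo most likely lies in the photoreceptors, concentrated in the microvillar layer with less in the cell bodies, and I would report it as Gαo-like immunoreactivity. Testing the antibody against expressed slug Gαo, Gαi and Gαq, or finding Gαo transcripts in the photoreceptors by in situ hybridisation, would firm up the identification. The location is compatible with a role in light signalling, but does not by itself demonstrate one.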